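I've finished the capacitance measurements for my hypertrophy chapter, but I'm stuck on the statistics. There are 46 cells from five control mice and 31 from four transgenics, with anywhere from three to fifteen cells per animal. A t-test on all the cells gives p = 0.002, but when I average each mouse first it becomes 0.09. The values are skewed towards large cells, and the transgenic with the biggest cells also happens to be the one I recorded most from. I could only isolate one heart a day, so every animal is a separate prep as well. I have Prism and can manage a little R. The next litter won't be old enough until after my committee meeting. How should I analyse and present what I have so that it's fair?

Use a mixed model on log capacitance, which handles the skew and unequal sampling. The p = 0.002 is misleading because cells from one mouse aren't independent.

Run Prism's nested t-test on logged values, or load lmerTest in R and fit lmer(log(capacitance) ~ genotype + (1|mouse), data = d). Exponentiate the genotype coefficient and confidence limits to report a fold change. Expect p nearer 0.09, and show a sensitivity check without the heavily sampled transgenic.

Plot cells by mouse with each geometric mean marked, give both sample sizes, and note that animal and prep effects are inseparable.

If the interval includes one, tell your committee that enlargement is suggested but unconfirmed. Bring a power calculation fixing the next cohort's size, favouring more mice at about eight cells each.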